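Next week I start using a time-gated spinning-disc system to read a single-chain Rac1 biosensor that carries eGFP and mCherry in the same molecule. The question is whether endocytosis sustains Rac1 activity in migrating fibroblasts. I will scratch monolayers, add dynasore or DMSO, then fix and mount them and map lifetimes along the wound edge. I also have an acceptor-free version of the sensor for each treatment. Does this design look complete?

Add a pilot to see whether dynasore lights up your slides. Its broad, short-lived emission can persist through fixing, permeabilising, borohydride and rinses, filling the mountant and imitating a high-FRET sensor. Your acceptor-free reference cannot cancel this, because the distortion depends on each cell's donor brightness.

Mount cell-free, untransfected and acceptor-free samples with each treatment, and inspect both channels unsubtracted. If dynasore adds haze or shortens the acceptor-free lifetime, consider dynamin knockdown. Distrust any lifetime drop accompanied by rising acceptor anisotropy under polarised donor excitation. Severity on your instrument is unknown until you run these controls.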